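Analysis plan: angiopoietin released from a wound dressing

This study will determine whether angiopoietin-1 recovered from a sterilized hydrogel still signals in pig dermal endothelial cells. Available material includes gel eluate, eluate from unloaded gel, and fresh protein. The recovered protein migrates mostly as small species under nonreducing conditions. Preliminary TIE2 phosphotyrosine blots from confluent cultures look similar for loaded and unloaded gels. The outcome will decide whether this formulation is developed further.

The primary endpoint will be the ratio of phosphorylated to total TIE2 within cell-cell junctions. Protein that has lost its larger oligomers may still activate receptor there, but that pool can be too small to shift a blot of the entire culture. Blotting will therefore serve only to describe overall strength.

**Treatment.** Cells will reach confluence on coverslips, because the endpoint does not apply to sparse cultures. They will receive eluate for one hour, titrated around 300 ng/mL of recovered protein. Unloaded eluate will be the vehicle. Fresh angiopoietin-1 will control for activation, and angiopoietin-2 for recruitment with little activation.

**Acquisition.** Fixed cells will be stained for total TIE2, nuclei and the phosphosite corresponding to human Tyr992. One unsaturated set of microscope settings will be used throughout.

**Measurement.** An analyst with no access to treatment labels or the phospho channel will delineate several hundred contacts between randomly selected cells per condition. Each region will yield R = (P − Bp)/(T − Bt), where P and T are phospho and total intensities and Bp and Bt are their backgrounds. The denominator corrects for receptor gathering at the contact.

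**Decision.** Each of at least three independent experiments will contribute one mean R per condition. Variation among vehicle means will indicate the smallest detectable increase, as there is no accepted fold-change threshold. A reproducible increase with a flat blot will be classed as weak agonism confined to junctions. Inactivity under these conditions will require negative imaging as well, with successful controls.

**Validation.** Support for this endpoint is limited to a few ligands in umbilical vein cells overexpressing TIE2. We will therefore confirm antibody specificity in pig cells by knockdown and follow positive findings with a test of TIE2-dependent lumen enlargement in fibrin-embedded spheroids. Cell source, protein lot and dose will be reported.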